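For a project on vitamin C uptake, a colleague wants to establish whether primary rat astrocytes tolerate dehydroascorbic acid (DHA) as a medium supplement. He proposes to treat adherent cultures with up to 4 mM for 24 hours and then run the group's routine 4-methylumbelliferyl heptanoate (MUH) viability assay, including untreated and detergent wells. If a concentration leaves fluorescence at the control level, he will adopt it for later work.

Accepting a steady signal once the detergent control works is customary, but that control does not test sensitivity to a partial loss. In human glioblastoma cells, MUH remains almost flat after 24 hours at 4 mM DHA while sulforhodamine B (SRB) protein staining declines by up to about half.

He should therefore measure both in each astrocyte well. The sequence is a PBS rinse, one hour at 37 °C in 100 µg/mL MUH without serum or phenol red, and a fluorescence reading at 460 nm. Two cold PBS rinses follow immediately, then 30 minutes of 10% trichloroacetic acid at 4 °C and routine SRB staining. He should report each as a percentage of untreated, paying most attention to the highest concentration.

Is this sure to uncover something? No, because the gap is not established in rat astrocytes, and the assays may agree. He can rely on SRB to measure attached protein independently of esterase activity, although it cannot tell killing from detachment or slowed growth. He should reject concentrations at which SRB falls beyond replicate scatter and adopt one at which both readouts hold.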